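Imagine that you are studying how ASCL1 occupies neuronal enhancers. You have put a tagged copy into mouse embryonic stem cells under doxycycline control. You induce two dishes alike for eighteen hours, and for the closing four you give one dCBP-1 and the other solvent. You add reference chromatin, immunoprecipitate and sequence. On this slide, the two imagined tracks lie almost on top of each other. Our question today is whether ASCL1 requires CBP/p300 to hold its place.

Think about what sets the height of a peak. Below saturation, it is roughly protein abundance times binding per molecule. We care about the second term, and we have assumed that equal doxycycline fixes the first. Yet removing these coactivators can, surprisingly, turn a transgene up. Multiply three halves as much protein by two thirds as much binding, and you get the peak you started with. Reference chromatin, tidy replicates and a perfect depletion blot would all miss it.

So begin by measuring tagged ASCL1 in nuclear extracts with a quantitative immunoblot, following precisely the timetable of your ChIP. If the dishes agree, keep your doses.

If they disagree, here is the step to remember. Give degrader-treated cells a range of doxycycline concentrations, and choose the one that yields the control amount of protein, preferably close to a natural level. You cannot just divide the peaks by the bands, because sites can fill up and molecules can cooperate.

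Next, perform ChIP at the chosen doses, saving cells from that batch to prove that ASCL1 matched and the degrader worked. Examine signal where CBP/p300 was plentiful before induction, and separately where it was scarce. Resist counting peaks, since a protein that loses its anchor may scatter over more sites.

Finally, seek agreement from a catalytic inhibitor or a mutant unable to bind the cofactor. Check abundance again, and titrate each mutant line by itself, as it may need a very different dose.

If occupancy falls, you have evidence of dependence. If it persists, CBP/p300 is largely unnecessary for keeping ASCL1 there during those four hours. Without the protein measurement, you can report only unchanged signal at equal inducer.

I should add that the expression increase rests on one cell line, and the masking is an inference. Let your own blot decide the dose.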